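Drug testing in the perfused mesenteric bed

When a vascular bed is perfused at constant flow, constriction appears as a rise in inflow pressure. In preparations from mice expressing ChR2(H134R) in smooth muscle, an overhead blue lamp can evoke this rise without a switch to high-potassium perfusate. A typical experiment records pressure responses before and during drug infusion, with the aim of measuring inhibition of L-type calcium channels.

Set the lamp by the response to a reference blocker. Intense light constricts arteries despite L-type block, probably through calcium entry via ChR2, so maximizing the pressure rise understates inhibition. It also raises intracellular pH.

Construct two curves of plateau pressure rise against irradiance, one with vehicle and one with saturating nifedipine (1 µM, verified against KCl). Operate below the highest irradiance at which nifedipine leaves no more than 5% of the response. Above 0.1 mW/mm², also establish that cell pH is stable. Recalibrate for each vascular bed, mouse line, and apparatus.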